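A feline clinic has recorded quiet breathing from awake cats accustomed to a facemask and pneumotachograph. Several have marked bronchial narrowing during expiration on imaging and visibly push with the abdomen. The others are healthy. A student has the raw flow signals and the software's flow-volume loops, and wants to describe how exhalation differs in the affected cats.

**1. Why might the loops mislead her?**

Dogs with severe bronchial collapse can empty quickly and then trickle air for most of expiration, with no scooping of the loop. The trickle carries so little air that a volume axis squeezes it out of sight. If cats do likewise, she needs a time axis to see it.

**2. What should she calculate?**

She should plot flow and remaining volume, V(t), against time for five to ten steady breaths, checking zero flow and ending each expiration at the next sustained inspiration. With Te as expiratory time, she takes each cat's median of two indices:

- The low-flow fraction is the time from the post-peak fall below 25% of peak expiratory flow to the end of expiration, divided by Te. A tail raises it.
- The area percentage is 100 × ∫V(t)dt / (tidal volume × Te). Early emptying pulls it below the constant-flow value of 50%.

**3. Would a long tail prove collapse?**

No. Leaks and resting pauses can imitate one, and the limited canine evidence may not transfer. Feline cutoffs need checking against blinded bronchoscopy.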